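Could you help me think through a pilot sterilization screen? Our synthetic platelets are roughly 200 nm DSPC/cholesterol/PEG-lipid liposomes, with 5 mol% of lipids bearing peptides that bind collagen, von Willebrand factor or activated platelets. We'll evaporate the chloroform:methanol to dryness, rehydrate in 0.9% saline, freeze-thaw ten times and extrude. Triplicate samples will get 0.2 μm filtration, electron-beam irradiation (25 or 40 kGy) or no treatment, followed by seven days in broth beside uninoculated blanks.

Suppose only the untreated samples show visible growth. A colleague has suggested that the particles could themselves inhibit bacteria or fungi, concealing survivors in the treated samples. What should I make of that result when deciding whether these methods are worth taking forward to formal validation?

The untreated samples largely answer the colleague's concern, because they contain the same particles and still support growth. DSPC, cholesterol and PEG-lipid are not appreciably antimicrobial, and the anchored peptides are diluted in broth. Saline, freeze-thawing and any residual solvent are also common to every group. Concealment would require inhibition that spares the untreated contaminants yet completely suppresses survivors for seven days, which is possible but unlikely.

Irradiation could add an inhibitor absent from the controls by generating peroxide. After dilution into rich broth, which consumes peroxide, a week of suppression is also unlikely.

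Filtration has a more relevant side effect. These rigid liposomes are about as wide as the pores, so the filter may remove substantial product along with the microbes. That would affect its usefulness without making the clear broth misleading.

The result is best read as real removal or killing of the detectable contaminants, and it justifies taking the methods forward. Check lipid recovery after filtration, and particle size and peptide binding after each treatment, favouring 25 over 40 kGy if both suffice. Formal validation will address inhibition directly by spiking treated product with no more than 100 CFU of reference bacteria and fungi, alongside fourteen-day sterility testing in two media.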